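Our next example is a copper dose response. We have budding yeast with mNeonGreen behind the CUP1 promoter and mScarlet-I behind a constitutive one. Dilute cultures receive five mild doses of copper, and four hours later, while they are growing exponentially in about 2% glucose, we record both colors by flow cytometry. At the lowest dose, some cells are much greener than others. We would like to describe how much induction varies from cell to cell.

Most of you would begin by dividing green by red in every cell, and here you would be right.

Ask yourselves when that division misleads us. After glucose is removed or used up, a subset of yeast cells can become strongly acidic inside. Acid dims mNeonGreen far more than mScarlet-I, so those cells appear to have a weak promoter. In such an experiment, we would make mScarlet-I the reporter and divide it by forward scatter.

But look at how these cells were living when we sampled them. They were growing exponentially with plenty of glucose, so the trigger for that acidification is missing. The red reference is also useful, because it captures differences in general expression that size alone would miss.

So we gate on single, unbudded cells, subtract the background in each channel using an unlabeled strain, and calculate green over red for each event. Then we plot the distribution at every dose and report its median and spread. Variation beyond measurement noise can reasonably be read as variation in induction.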